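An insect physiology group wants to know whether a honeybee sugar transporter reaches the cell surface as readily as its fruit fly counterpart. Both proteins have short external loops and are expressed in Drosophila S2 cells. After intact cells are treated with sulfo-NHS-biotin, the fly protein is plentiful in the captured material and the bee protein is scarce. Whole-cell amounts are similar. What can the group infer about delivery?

A molecule is captured only if it is both at the surface and labeled. Therefore, band = surface amount × labeling efficiency, and the bee-to-fly ratio measures delivery only if the efficiencies match. With short loops, efficiency can hinge on one lysine, so success with the fly protein settles nothing.

Model the bee construct, discounting lysines that are buried, salt-bridged or against the bilayer. Trust labeling only if exposed lysines remain and a known surface-localized bee version clearly outlabels an ER-retained one.

Otherwise, remove efficiency from the equation by measuring position. Image mCherry-tagged transporters and both controls confocally with a green plasma membrane marker, using blind selection and constant settings. The marker defines the available membrane, so the share overlapping transporter is the thresholded Manders coefficient:

M = green intensity where both colors exceed threshold / total above-threshold green intensity.

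Compare means across independent transfections, trusting only large gaps. Since overlap cannot establish insertion, also blot isolated plasma membranes, normalized to Na/K-ATPase. The retained control and an ER marker show how much signal is contamination.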